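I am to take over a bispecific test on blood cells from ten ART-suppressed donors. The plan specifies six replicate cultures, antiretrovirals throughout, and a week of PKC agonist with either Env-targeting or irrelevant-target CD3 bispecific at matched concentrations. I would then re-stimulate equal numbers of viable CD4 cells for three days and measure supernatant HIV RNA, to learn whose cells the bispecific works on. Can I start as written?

The arms are nicely matched, but I see nothing that escapes drug treatment. If a baseline already pushes the outcome in the hoped-for direction, the treatment has less left to do and looks feeble. I remember this from rats: injected vancomycin is meant to be a gut-sparing control for oral dosing, yet it lowers microbe-related metabolites too, possibly by reaching the intestine in bile.

My equivalent of that injection is the agonist. It might deplete or desensitise the cells that would answer the second stimulation, and I would write "bispecific failed" where it had little chance to show anything.

Agonist alone does lower this readout in some donors. The evidence is thin, but I should allow for about half, and a pilot in other people won't tell me which. So I'll add vehicle and agonist-only arms for all ten, and flag drops beyond replicate variation by a rule fixed beforehand. I'll still compare active with control bispecific, reporting all donors together and by flag, but a null in a flagged donor goes down as inconclusive.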